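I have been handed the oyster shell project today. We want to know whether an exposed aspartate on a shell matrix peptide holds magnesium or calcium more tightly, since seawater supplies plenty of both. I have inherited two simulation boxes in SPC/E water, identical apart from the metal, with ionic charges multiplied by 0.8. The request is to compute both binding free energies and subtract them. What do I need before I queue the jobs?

That shared factor worries me. Calcium appears to retain more charge than magnesium beside oxygen, so 0.8 can underbind it and create a false magnesium preference of roughly 3 kJ/mol. Longer runs cannot fix that. I will first simulate each ion with acetate, starting at 0.80 for magnesium and 0.85 for calcium, scaling the partner too and keeping each box neutral. I will adjust until the standard binding free energies fall within experimental ranges. Those starting values lack validation against protein affinities, so I will claim only a peptide preference that clearly exceeds my acetate baseline.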